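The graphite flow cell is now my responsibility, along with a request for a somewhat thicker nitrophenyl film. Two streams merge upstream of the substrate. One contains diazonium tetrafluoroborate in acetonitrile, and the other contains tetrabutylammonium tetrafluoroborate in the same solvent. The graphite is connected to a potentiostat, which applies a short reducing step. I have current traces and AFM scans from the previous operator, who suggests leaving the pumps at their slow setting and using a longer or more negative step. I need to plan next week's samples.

Is there any reason to distrust the slow setting? There would be if iodide were generating the radicals. That reaction also makes iodine, which can accumulate over long residence and apparently traps enough radicals to thin the film. I would then look for a thickness peak at intermediate flow.

Here, though, the second stream is only supporting electrolyte, and the electrons come from the graphite. With no iodide, there is no source of iodine. Reduction releases nitrogen, which does not trap aryl radicals. I'll follow the suggestion and treat this as ordinary electrografting.

First, I'll prepare fresh solutions at the existing concentrations, remove dissolved oxygen and cleave a new surface for every sample. I'll keep the pumps as they are and clear any bubbles so that reagent delivery stays comparable.

Second, I'll record a voltammogram on a spare piece to locate the reduction wave against our reference electrode. Then I'll repeat the inherited recipe as my baseline.

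Third, I'll hold the same potential for three and ten times the original duration, recording current and charge. I expect the current to decay as the film obstructs electron transfer. If growth levels off too early, I'll make the potential modestly more negative while staying clear of nitro group reduction.

Fourth, I'll rinse away loose material, scratch down to graphite and measure the step by AFM at the same location on each sample. I'll check on a bare piece that my scratching force leaves graphite intact. Charge alone won't give thickness because some radicals never attach, and Raman D/G won't count the outer layers.

Finally, I'll choose the mildest condition that meets the request, repeat it on fresh substrates and check uniformity from inlet to outlet. The sample budget can all go toward duration, potential and repeats.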